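When does a signal measure only the substance named on it? After milk proteins are enzymatically cross-linked, whey peaks on a chromatogram may stay large while unmodified whey protein dwindles. Newly joined molecules probably elute beneath them, so survival is overrated.

In drug precipitates, a crystal form can share a Raman band with the disordered, melted drug. Judged by that band, crystals count as amorphous material until diffraction or another test detects their order. Both assignments overlook a second contributor.

**Worked case**

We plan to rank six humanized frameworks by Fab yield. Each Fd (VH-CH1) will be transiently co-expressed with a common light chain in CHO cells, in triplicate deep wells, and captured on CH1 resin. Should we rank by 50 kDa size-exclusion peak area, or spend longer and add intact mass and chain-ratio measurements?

Peak area ranks one product fairly only if no relative contributes, since coincident forms are summed. Here Fd–Fd could be the uncounted crystal or the extra material under the whey peak, promoting a framework that actually assembles badly.

Take the longer route. Depending on sequence, humanized heavy chains can evade the chaperone BiP and be secreted as stable, disulfide-linked homodimers despite available light chain, matching Fab in capture, size and melting. Identify each framework's products by non-reduced LC-MS. Where only Fab and Fd dimer occur, use the calibrated molar Fd:light ratio, R, to calculate the dimer fraction, (R−1)/(R+1), and deduct that share before ranking.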